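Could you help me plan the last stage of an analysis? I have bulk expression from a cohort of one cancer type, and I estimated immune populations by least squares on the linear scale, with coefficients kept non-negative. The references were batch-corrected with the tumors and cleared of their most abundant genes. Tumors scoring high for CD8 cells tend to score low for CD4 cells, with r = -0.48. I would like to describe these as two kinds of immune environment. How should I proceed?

First find out whether the fit created that pattern. A signature gene can be ordinary in purified cells, survive your cleanup, and still be enormous in tumors. Once squared, its residual outweighs most others. Because the CD4 and CD8 profiles are so alike, whichever better accommodates that gene takes signal from the other.

Your correlation meets the warning level of -0.3 or below, so hold off on naming environments or pooling the subsets. Look up the most expressed signature gene in each tumor and gather these into one exclusion list. Strike the entire list from all samples and from the reference, then rerun the fit. Recompute Pearson's r, and repeat with the surviving genes until it is above -0.3. Base your analysis on those new estimates.

Publish the exclusions with the starting and ending correlations, but draw no biology from the latter, which your stopping rule chose. Confirm that few genes were lost and that distinguishing markers survive. If the markers are exhausted or the anticorrelation stays, report combined T cells. The cutoff is a heuristic and better accuracy is unproven, so stain some tumors for both subsets. An inverse relationship confirmed that way should stand.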